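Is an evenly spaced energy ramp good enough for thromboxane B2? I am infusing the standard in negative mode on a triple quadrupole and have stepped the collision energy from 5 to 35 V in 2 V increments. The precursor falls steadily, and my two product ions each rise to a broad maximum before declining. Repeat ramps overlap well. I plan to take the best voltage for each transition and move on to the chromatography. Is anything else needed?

Your ramp is adequate, and you can choose the voltages as planned.

Even spacing can waste measurements when lipid mediators are run on a Q Exactive HF. There, spectra often barely change between normalized collision energies of 10 and about 18, so one keeps a single point in that interval and concentrates on the region just above it. You are setting collision voltages on a triple quadrupole, however, and that boundary does not carry over. Your steadily falling precursor also shows that the low steps are informative. There is no reason to discard or rearrange them.

Average the repeat ramps, plot each product ion's signal against voltage, and take the maximum for each transition. The two transitions can have different settings. With broad maxima, 2 V spacing is normally sufficient, although a quick pass in 1 V steps around each top will refine the choice. Then inject a spiked matrix sample, use the stronger interference-free transition for quantification, and keep the other for confirmation.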